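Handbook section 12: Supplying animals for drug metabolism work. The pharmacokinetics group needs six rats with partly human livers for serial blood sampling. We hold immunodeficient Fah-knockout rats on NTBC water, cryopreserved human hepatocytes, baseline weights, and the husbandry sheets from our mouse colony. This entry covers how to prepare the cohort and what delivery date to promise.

1. Maintain rats on 5 mg/L NTBC. Give retrorsine, 30 mg/kg intraperitoneally, two weeks before transplantation to block host hepatocyte division.
2. **From one week before transplantation, alternate 7 days at 0.2 mg/L with 4 days at 5 mg/L.** Date every bottle change until the experiment ends. Delivery depends on months of survival, and the mouse practice of awaiting weight loss rescues rats too late because their weight tracks liver injury poorly.
3. Infuse 2.5 million hepatocytes through the portal vein to seed the liver.
4. Rescue early or apply humane endpoints for weight loss or illness, but never postpone rescue. Even at the reduced dose, nine-day phases can kill about half.
5. Follow serum human albumin, because some grafts stall, and confirm by staining whole sections from three lobes.
6. Quote about seven months for roughly 30% repopulation in good recipients, and prepare spares.

This regimen rests on limited evidence. Before committing to a date, check survival, liver enzymes, and fibrosis over repeated cycles in a few untransplanted rats.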